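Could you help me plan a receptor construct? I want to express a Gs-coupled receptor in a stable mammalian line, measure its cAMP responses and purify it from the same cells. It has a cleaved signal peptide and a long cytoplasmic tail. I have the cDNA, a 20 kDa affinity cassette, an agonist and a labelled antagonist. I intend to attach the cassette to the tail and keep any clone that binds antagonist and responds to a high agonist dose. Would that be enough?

Run full agonist concentration-response curves for tagged and untagged receptor side by side before you accept any clone. Choose lines with similar surface expression, because receptor number also affects potency.

Your proposed checks can pass a poorly responding receptor. Antagonist binding does not measure G protein coupling, and a saturating dose conceals lost potency. In stable HEK293 lines, human A2A with a protein G/streptavidin-binding peptide cassette on its tail binds antagonist tightly and reaches a comparable cAMP maximum. Even so, it needs about 20 to 30 times more agonist than the N-terminal fusion, which is why A2A should be tagged at that end.

Whether your receptor shares this behaviour is not established. Be careful about copying the A2A layout, too, since a tag placed ahead of your signal peptide could be lost or disrupt targeting.

Repeat the curves across several clones and estimate each half-maximal concentration. If the tagged curves lie at higher concentrations than repeat and clone variation can explain, reject the design. If potency is preserved, keep your tail fusion.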